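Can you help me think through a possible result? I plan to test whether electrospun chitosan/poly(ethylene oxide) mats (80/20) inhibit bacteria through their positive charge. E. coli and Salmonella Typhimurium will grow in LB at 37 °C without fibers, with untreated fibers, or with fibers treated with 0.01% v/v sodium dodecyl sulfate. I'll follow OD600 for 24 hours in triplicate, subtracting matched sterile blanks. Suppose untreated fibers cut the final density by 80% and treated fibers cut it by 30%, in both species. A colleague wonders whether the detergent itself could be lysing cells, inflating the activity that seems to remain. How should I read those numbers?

For your colleague's explanation to work, the detergent would have to harm these bacteria at the concentration they encounter. SDS at 0.01% is roughly 0.35 mM, even if all of it carries into the broth. E. coli and Salmonella have outer membranes and efflux pumps suited to surviving bile, and they grow in LB containing 1% SDS, about a hundred times your level. Much of the anionic detergent will also be bound to the cationic chitosan, lowering the free concentration further. Chitosan can weaken the outer membrane, but that depends on the same charges the SDS is covering. Detergent lysis is therefore not a credible source of a 30% reduction.

Take the numbers at face value, assuming the triplicates agree. Treatment removes 50 of the 80 percentage points of inhibition, or about five-eighths, in both species. The remainder is activity of the fibers, which could reflect incompletely masked charge or a charge-independent contribution. The result supports positive charge as a major driver of the mats' antibacterial effect.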